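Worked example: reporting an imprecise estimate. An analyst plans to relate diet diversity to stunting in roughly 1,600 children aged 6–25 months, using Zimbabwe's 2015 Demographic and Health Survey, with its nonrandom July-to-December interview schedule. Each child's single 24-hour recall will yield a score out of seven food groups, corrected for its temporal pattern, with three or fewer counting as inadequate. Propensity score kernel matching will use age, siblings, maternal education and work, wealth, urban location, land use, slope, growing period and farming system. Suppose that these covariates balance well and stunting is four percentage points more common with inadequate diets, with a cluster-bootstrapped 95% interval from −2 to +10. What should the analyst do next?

Fieldwork from July to December spans the months after harvest and the approach of the lean season, so interview date could affect what a child ate yesterday. To confound the comparison, however, date would have to remain linked to both diet group and stunting after matching. The diet score has already been corrected for its temporal pattern, and stunting reflects growth accumulated over many months, so it moves little with the interview season. Matching on farming system, growing period and urban location also addresses geographical differences tied to the schedule. Any remaining seasonal bias should be small beside an interval twelve points wide.

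The analyst should go ahead and report the result: "Stunting was four percentage points more common among children with inadequate diets than among matched children with adequate diets (95% interval −2 to +10)." The data are compatible with no association, a slightly lower prevalence, or an excess large enough to matter for public health. The write-up should include the balance table and describe the association as inconclusive.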